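Five minutes in warm trifluoroacetic acid kills Staphylococcus aureus and releases a normal amount of protein. Yet mass spectrometry identifies far fewer peptides from that extract than from cells smashed with beads, possibly because the acid leaves the wall partly intact.

Now take human T cells in culture. Stain them intact for the receptor TIM-3, and the signal can fall as the culture ages, even while the total amount rises. Older cells keep much of it inside, beyond the antibody's reach. In both cases, a low reading may reflect an unbreached boundary, which repeating the measurement won't fix.

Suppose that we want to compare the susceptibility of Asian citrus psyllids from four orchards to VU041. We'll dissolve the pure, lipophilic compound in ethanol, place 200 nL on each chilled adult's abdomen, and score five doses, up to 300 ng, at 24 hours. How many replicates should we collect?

Before counting insects, notice that this response also depends on crossing a boundary, and whatever stays outside goes unregistered. The insecticide is our antibody, and the cuticle is our wall or membrane. Expect flat curves, which could make four susceptible populations all look resistant, however many replicates we run.

We can't smash or permeabilise animals whose survival we're measuring, so we adjust the droplet. It's a particular fact about VU041 in these psyllids that a trace of nonionic surfactant raises contact potency more than tenfold, probably through better spreading and uptake. So keep the ethanol and the doses, and put 0.01% Tween-80 in every dilution and control. Centre the series with a pilot, and then collect three cohorts per orchard, with about ten insects per dose and ten controls in each.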